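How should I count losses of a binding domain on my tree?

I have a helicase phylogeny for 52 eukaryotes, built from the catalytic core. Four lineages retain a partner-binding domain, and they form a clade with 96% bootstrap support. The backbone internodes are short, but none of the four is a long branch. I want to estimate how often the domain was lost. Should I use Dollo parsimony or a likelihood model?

Either count depends on that clade, so examine it first. Binding a partner may constrain the core. Lineages that lost the domain could then evolve faster and attract each other, leaving your four grouped by ancestral residues. Separate losses would collapse into too few events. Bootstrap support won't warn you, because resampling preserves the bias.

Get two divergence rankings that don't use your tree. For one, count unique changes in columns conserved in all but one or two sequences. For the other, make 100 random sequences with your alignment's length and mean composition, and place each separately by parsimony with 20 addition orders. Prune whatever attracts five or more, then go again, about four rounds in all. The repetition matters because the fastest sequences hide the next fastest. Finish with one slowest representative per remaining lineage, comparing ranks.

If your four come out slowest, divergence predicts the clade. Domain retention already does, so this protein alone can't establish it, though these heuristics can't refute it either. Count losses on a species tree supported by other genes.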